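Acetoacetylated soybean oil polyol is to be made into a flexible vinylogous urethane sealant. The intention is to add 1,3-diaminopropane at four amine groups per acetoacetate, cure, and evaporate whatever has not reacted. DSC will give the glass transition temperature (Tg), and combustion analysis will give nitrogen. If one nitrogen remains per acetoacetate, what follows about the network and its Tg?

A diamine bridging two acetoacetates contributes one nitrogen per site. A diamine bound at one end, plus one unlinked site, gives the same average with no bridge. Nitrogen therefore cannot establish crosslinking.

In acetoacetylated branched polyglycerol, 1,3-diaminopropane at 2.4 or more amine groups per acetoacetate lowers Tg despite stripping and stoichiometric nitrogen. Soybean polyol is untested, so do not assume that excess is harmless. The longer 2,2′-(ethylenedioxy)bis(ethylamine) gives a lower but stable Tg in polyglycerol. Since the sealant should be flexible, start with that diamine at 1.2 amine groups, or 0.6 molecules, per acetoacetate.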